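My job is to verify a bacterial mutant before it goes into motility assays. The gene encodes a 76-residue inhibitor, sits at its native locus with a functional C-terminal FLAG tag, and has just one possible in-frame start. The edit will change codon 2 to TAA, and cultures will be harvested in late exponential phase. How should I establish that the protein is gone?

The easy readout is the tag, so I should ask whether I'd be judging an unlabelled molecule by a labelled one. Attachments can change what their carriers bind. Even a dye at a protein's end can destabilise one of two binding orientations and make a weak mutation look like a complete block.

With nonsense alleles, the trouble requires a leftover peptide. A stop around codon 21 leaves one that can apparently work at full strength, although a tagged copy tests dead. Only comparing the untagged allele with a peptide-free one would expose that.

Here, though, translation ends straight after the initiating methionine, and there is nowhere in frame to restart. No fragment exists for a tag to misrepresent. I'll sequence the edit, blot for FLAG beside the parent strain, and go on to motility once the band is gone.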